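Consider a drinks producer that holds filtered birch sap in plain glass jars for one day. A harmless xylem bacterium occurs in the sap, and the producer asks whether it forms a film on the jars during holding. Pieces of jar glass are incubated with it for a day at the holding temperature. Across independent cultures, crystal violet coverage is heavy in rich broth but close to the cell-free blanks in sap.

Staining biofilm on bare glass is the standard assay, and it can underestimate attachment in sap when the glass stands in for a cellulose-rich xylem wall. Questions about life inside the tree therefore warrant testing a cellulose-like coating. Here, however, the surface of interest is the jar, which the assay already reproduces. Proceed without coating. Divide stained area by total area in at least ten fields per condition, subtract matched blanks, and average across cultures. Report that the isolate forms little film on jar glass in sap under these holding conditions.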